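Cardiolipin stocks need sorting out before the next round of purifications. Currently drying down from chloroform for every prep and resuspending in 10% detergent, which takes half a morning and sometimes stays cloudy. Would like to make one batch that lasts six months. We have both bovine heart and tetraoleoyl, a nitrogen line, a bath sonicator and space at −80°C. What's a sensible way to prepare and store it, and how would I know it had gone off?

I would make one batch of tetraoleoyl cardiolipin in detergent and freeze it as single-use aliquots at −80°C, where six months is realistic. Its monounsaturated chains resist oxidation far better than the mostly linoleoyl chains of bovine heart. If your protein has only been purified with bovine heart, compare yield and Tm once before switching.

Aim for 5 mg/ml lipid in 10% of your purification detergent, or 10 mg/ml if it clears readily. Dry the chloroform solution under nitrogen as a thin film in a round-bottomed glass tube, then leave it under vacuum for at least two hours if you can. Residual chloroform and thick films are common causes of cloudiness. Add detergent in 10 to 20 mM HEPES at pH 7 to 7.5, with no magnesium or calcium, which aggregate cardiolipin. Mix for an hour or two at room temperature under nitrogen, then bath sonicate in five-minute rounds until clear, keeping the water below about 30°C.

If it stays hazy, try a few freeze-thaw cycles, then dilute twofold with more 10% detergent. LMNG dissolves lipid more slowly than DDM and may need mixing overnight. Avoid spinning out the haze, as you would lose an unknown amount of lipid.

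Dispense one prep's worth per screw-cap tube, flush with nitrogen, snap freeze and store in the dark. Thaw at room temperature, mix well and discard leftovers. Remember to count the stock's detergent in your buffer recipes. If you use several detergents, store dried films under nitrogen in glass vials with PTFE-lined caps instead.

Yellowing, a rancid smell or new cloudiness that persists after warming are reasons to discard it, but degraded lipid can look fine. The best simple check is silica TLC against fresh lipid in chloroform/methanol/water (65:25:4), looking for streaking or new spots, with a detergent-only lane for comparison. For bovine heart, rising absorbance at 234 nm also reveals oxidation. Record a baseline on day one and recheck at three months.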